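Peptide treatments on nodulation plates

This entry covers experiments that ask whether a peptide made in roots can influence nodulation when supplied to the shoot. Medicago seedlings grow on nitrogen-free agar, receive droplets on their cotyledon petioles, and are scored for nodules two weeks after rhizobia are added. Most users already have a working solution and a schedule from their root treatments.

1. Find the dose afresh, testing water and tenfold steps from 1 pM to 1 µM, because the root concentration can have the opposite effect on shoots. SymCEP7 at 1 µM promotes nodulation through roots but reduces and delays it through petioles.
2. Include 10 nM SymCEP7 as the positive control. Petiole doses from 10 pM to 10 nM add nodules, while 100 nM does nothing detectable.
3. Begin shoot dosing by inoculation, since a day later appears too late. Give roots a 48-hour lead for uptake. Timing evidence is limited, so check with staggered starts.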